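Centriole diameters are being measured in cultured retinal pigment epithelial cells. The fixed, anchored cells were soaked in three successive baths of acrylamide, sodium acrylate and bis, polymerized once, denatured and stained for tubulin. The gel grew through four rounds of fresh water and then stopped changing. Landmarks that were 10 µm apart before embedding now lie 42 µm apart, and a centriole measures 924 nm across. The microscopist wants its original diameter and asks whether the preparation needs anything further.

Each distance in the image equals an original distance multiplied by the stretch of the polymer holding it. The question is therefore what governed that stretch.

When a gel is cast inside an earlier, uncleaved one, vinyl groups left on half-reacted bis can join the new chains and bond the networks. Such workflows are the reason to consume those groups between castings with persulfate and TEMED in monomer-free water.

These cells, however, went through one polymerization. All three monomer baths came before it, and the water changes only swelled the resulting network. Leftover vinyl groups never meet a second growing gel, so no quench is needed and ordinary calibration applies.

For uniform swelling by a factor E, every length L becomes E × L. The landmarks give E = 42/10 = 4.2. The centriole's estimated original diameter is then 924/4.2 = 220 nm.

As usual, confirm the factor with several landmark pairs in different directions, and register the before and after images to look for local distortion. Keep the preparation as it is.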